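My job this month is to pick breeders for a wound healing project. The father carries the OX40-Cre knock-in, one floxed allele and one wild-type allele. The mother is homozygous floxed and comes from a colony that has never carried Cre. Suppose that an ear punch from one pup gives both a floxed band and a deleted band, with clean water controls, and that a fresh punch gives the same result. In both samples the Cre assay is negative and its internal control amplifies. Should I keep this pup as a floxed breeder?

A deleted band from an ear can mislead me when the mouse carries OX40-Cre. That driver recombines a Rosa26 reporter in healthy epidermis and hair follicles, and a punch contains both. A carrier may therefore show the band despite having inherited an intact allele, and I would not discard it on that evidence.

This pup, however, has no Cre gene. Its epidermis cannot make the enzyme, and neither can its T cells. The fresh punch and the controls make contamination or a failed Cre assay unlikely. Its mother had no Cre to contribute, whereas its father did, and this driver can recombine alleles in the paternal germline. The floxed band fits the mother's allele, and the deleted band fits the father's.

The ordinary reading is right, and I have no need to sort cells or transplant marrow to reach it. I will record a germline deletion, exclude the pup from both the floxed breeders and the control group, and pass Cre through females in the next matings.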